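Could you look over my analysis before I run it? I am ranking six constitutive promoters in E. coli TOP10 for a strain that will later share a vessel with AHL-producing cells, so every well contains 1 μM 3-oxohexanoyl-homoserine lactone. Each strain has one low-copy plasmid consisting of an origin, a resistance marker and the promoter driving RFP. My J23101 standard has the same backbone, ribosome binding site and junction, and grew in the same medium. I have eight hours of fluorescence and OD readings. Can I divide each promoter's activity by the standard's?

Yes, go ahead. An identically treated standard becomes a problem when its cells contain both LuxR and AHL, because that pair can repress J23101 and inflate every ratio. Your plasmids carry no luxR, and neither does TOP10. AHL alone is not known to repress J23101, so the standard you grew is the right denominator.

1. Subtract the medium blank from OD, and subtract background fluorescence using cells without RFP.
2. Find the exponential phase for each well.
3. Calculate the synthesis rate per cell, S = (dF/dt)/OD, from the corrected fluorescence F, and average it over that phase.
4. Calculate Relative Promoter Units as RPU = S(candidate)/S(J23101), and rank the six promoters, showing the spread among replicates.
5. State that all strains, including the standard, lacked LuxR and received 1 μM AHL.

Your constructs already match in the parts that affect copy number and translation, so you need no extra cultures or correction. Revisit the choice of standard if you later add LuxR to make the strain respond to its neighbors.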